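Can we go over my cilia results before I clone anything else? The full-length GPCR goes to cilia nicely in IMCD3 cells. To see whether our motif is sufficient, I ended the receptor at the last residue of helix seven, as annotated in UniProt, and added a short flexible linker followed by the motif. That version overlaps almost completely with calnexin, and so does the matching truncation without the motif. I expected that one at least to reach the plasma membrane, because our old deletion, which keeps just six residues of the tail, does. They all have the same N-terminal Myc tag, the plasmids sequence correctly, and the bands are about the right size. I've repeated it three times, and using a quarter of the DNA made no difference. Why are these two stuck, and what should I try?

You most likely cut too close to helix seven. UniProt boundaries approximate the hydrophobic segment, and the next few residues usually begin helix eight and include basic residues that help seat the last helix in the membrane. Without them, GPCRs often misfold and are held by ER quality control. Your old deletion points to those six residues, which a flexible linker wouldn't replace, so look for a lysine or arginine among them. Since the control is stuck too, your motif hasn't had a fair test yet.

I'd add the linker and motif to the old deletion, and make a matching control with the motif's key residues changed to alanine. Check that the six retained residues contain no part of the motif, and that the old deletion stays out of cilia. If your cut did remove a basic residue, also put just that one back in both stuck constructs before blaming helix eight. One residue may not be enough in your receptor, but test the pair, because with so short a tail even partial ER exit may need both the residue and the motif. If the fusions exit poorly, keep all of helix eight and any palmitoylated cysteines, usually 15 to 20 tail residues, using an AlphaFold model to choose the boundary.

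Less likely, those six residues contain an ER export signal, which building on the old deletion would also restore. Before cloning, transfect the old deletion alongside the two stuck constructs and stain for Myc without permeabilizing, to confirm the difference under identical conditions. If your receptor is N-glycosylated, Endo H gives an independent check, as ER-retained protein stays fully sensitive. I wouldn't titrate the DNA any further.

Once the new constructs reach the surface, serum-starve for 24 to 48 hours and costain for Arl13b or acetylated tubulin. Score 50 to 100 cilia per construct in each of three experiments, measuring ciliary relative to plasma membrane intensity so that better export isn't mistaken for targeting.

If the truncations remain troublesome, put the motif on CD8 alpha or the intact tail of a nonciliary GPCR, with your whole tail as a comparison. That is also the stronger sufficiency test, because your receptor's third intracellular loop may carry ciliary targeting information of its own.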